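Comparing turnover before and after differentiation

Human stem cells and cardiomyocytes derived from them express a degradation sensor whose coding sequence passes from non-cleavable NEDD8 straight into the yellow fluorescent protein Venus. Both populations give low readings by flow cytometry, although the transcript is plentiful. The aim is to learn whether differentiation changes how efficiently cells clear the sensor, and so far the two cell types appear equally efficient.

Low readings may reflect a sensor that cannot shine. In mammalian cells, NEDD8 placed directly ahead of EGFP almost abolishes its fluorescence, so large differences in abundance barely register. Whether Venus in human cells behaves this way is unknown. Use the following procedure in both cell types to find out.

1. Most importantly, rebuild the sensor with a linker separating NEDD8 from Venus. Start with eight residues, a length that can keep an EGFP fusion both bright and unstable. Linker choice is little explored, so make two if practical. A lysine in the linker is acceptable.

2. Ensure that precursor glycines 76 through 78 are all mutated to alanine, which stops most processing. Blot inhibited and uninhibited cells with a GFP antibody that recognizes Venus. Look for intact sensor around 36 kDa and released fluorophore around 28 kDa, remembering that intact sensor can still be dark.

3. Distinguish darkness from fast clearance by making the protein accumulate. Incubate cultures with 10 µM MLN7243 for two to three hours, keeping untreated partners. This ubiquitin E1 inhibitor should give a larger buildup than either proteasome or autophagy inhibition.

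4. Obtain mean fluorescence, F, and unsaturated band intensity, B, from matched cultures. Light output per unit of protein is (F treated − F untreated) / (B treated − B untreated). Run a destabilized control of known good fluorescence on the same membrane, using Venus so that the optics match. A severalfold shortfall means you should replace the linker or compare the cell types by immunoblot. The original sensor remains usable for blots.

5. Follow the linked sensor by blot during a cycloheximide chase. It should remain short-lived, with about thirty minutes as a loose reference for its half-life.

6. If any treatment leaves fluorescence unchanged, examine the protein band before calling it ineffective. This matters most for autophagy inhibitors, because a response to E1 inhibition does not guarantee that cytometry will detect their effects.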